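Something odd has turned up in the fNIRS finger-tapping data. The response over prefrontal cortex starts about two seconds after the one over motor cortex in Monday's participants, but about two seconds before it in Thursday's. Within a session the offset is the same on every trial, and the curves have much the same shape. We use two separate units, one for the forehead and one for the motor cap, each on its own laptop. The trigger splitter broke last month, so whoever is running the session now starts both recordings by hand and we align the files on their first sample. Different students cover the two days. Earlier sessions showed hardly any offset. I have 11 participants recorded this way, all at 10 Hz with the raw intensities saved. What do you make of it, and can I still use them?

This is almost certainly a start-time offset between the laptops. One student probably starts the forehead unit first and the other the motor unit, so aligning on the first sample shifts everything by a constant. The unit started first will appear to respond later. Ask them which order they use.

You can very likely keep all 11 by realigning on signals that both units share. Convert the raw intensities to optical density, average the good channels in each unit, and cross-correlate over about ten seconds either way. Use sharp head movement artifacts for a coarse match, then refine with the heartbeat, filtered around 0.7 to 2 Hz. Because the pulse repeats, match the sequence of beat-to-beat intervals to avoid slipping a whole beat. You should get within a sample or two.

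Try this first on an older, properly triggered session, where it should return nearly zero, and compare the start and end of each recording for clock drift. File timestamps help only if the laptop clocks agreed. Don't align on the tapping responses themselves, since that would erase any real delay.

Also check which recording your task onsets were tied to. If a session can't be realigned, keep it for amplitude analyses with a flexible onset and exclude it from latency comparisons. Until the splitter is replaced, have participants nod sharply at the start and end.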